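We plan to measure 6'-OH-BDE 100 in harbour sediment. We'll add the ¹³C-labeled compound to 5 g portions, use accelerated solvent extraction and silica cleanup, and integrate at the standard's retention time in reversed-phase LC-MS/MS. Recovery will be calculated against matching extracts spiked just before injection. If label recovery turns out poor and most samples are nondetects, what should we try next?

Ion suppression is the usual suspect, but your reference extracts contain the same matrix, so it should largely cancel from the recovery.

I would look instead at the hot, pressurized step that you are trusting only to move a molecule into solvent. Forcing conditions can also alter a molecule, leaving less of the expected form and a relative that is easily misassigned. Chemists who heat certain sulfur compounds to remove methyl groups, for instance, can expel a sulfur atom and obtain a ring whose NMR pattern resembles the one they wanted.

Your analyte and its label both turn partly into an unidentified OH-pentaBDE, probably by rearrangement, and accelerated solvent extraction enhances this. The product happens to elute slightly earlier in the same transitions. Your integration omits it, so recovery falls and contaminated sediment may appear clean.

Before extracting any harder, compare a solvent standard with a matrix spike taken through the extraction, and measure the offset between parent and product. Find that pair in the labeled channel of every injection, since sediment shifts retention. Accept only native peaks that coelute with them and show the confirmation transition, checking the earlier position even when the parent is missing. Then add parent and product areas within each channel, in standards, blanks and samples, and recalculate both the recoveries and the native/labeled ratios from those sums.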